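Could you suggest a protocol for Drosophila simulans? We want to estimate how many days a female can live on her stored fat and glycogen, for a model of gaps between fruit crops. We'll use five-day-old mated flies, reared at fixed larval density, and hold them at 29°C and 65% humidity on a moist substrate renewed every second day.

Desiccation is the usual fear, but fresh, moist substrate at that humidity should prevent it. I'd think harder about using time of death as a fuel gauge. Taking food away also changes an animal's chemical surroundings, and if those changes shorten life, the missing days get blamed on small reserves.

In D. melanogaster, flies on phosphate-buffered saline (PBS) agar can die sooner than their stores require. They last longer on the mineral base of the defined holidic diet, at most about ten days at 29°C. The evidence is limited and the reason unknown, so for simulans this is only a suspicion, but your model could treat survivable gaps as lethal.

Make 2% agar with the holidic calcium, magnesium, iron, zinc, copper and manganese salts, following the published formula. Add these and the acetic acid, phosphate and bicarbonate buffer after autoclaving, at about 60°C, and omit all other nutrients. Pilot it beside PBS agar, water agar and a pH-matched version without acetic acid, which carries a few calories. Use 15 females per vial and score twice daily. If the calorie-free media disagree, keep the shorter times out of your model, since they reflect more than reserves.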